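Halve the total AKT band on a blot, and the phosphorylated-to-total ratio doubles without any extra phosphorylated protein. I noted this because long treatment with ATP-competitive inhibitors can deplete that kinase, for reasons nobody has established.

Mouse ears offer another unexplained decline. Repeated ultraviolet exposure of one face reduces deep pigment on the shaded face, so using it as a control inflates the exposed face's gain. Each time, the treatment reaches the supposed constant.

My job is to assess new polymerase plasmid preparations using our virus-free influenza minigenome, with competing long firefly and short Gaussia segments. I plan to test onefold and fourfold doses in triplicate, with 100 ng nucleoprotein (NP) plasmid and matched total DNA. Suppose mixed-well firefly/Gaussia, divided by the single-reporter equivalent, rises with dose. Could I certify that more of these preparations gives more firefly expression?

My single-reporter wells get the extra polymerase too, so they are my total AKT and my shaded skin. A drop in firefly alone could lift the score, and I'd be certifying a gain during a loss.

That is the expected direction here: polymerase without additional NP depresses expression, the longer reporter most, while apparently easing competition. Insufficient NP is the probable explanation. Dim wells therefore wouldn't prove the preparations bad, either.

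I'll add fourfold NP alone and fourfold NP with polymerase, the combination that should rescue firefly. I'll divide all four readings by their respective baselines, and certify increased expression only for a recipe that raises raw mixed-well firefly.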